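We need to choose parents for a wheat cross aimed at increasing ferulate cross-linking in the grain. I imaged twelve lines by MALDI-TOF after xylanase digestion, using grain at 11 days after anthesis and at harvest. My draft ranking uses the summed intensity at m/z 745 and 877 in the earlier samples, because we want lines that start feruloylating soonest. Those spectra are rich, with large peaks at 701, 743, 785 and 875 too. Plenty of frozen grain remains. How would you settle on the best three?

Your peaks at 701, 743 and 785 are 42 Da apart, which marks a five-pentose fragment carrying zero, one and two acetyl groups. Such heavy acetylation is expected in young wheat. The ions at 743 and 875 each put an M+2 isotope, around a tenth of their height, within about 0.01 Da of your targets, too close for an ordinary TOF. True ferulate signal is so weak at this age that you may be selecting the most acetylated lines.

Rebuild the ranking from sections digested with xylanase and acetylxylan esterase together.

Begin by testing the esterase on a feruloylated standard to make sure the ferulate stays attached. Family CE6 is a reasonable choice, whereas alkali would take off both groups. Exchange the esterase and your GH11 xylanase into water and spray them finely, initially at 0.3 µL/mm² with the xylanase at 5 U/mL. Give the slides three hours at 40 °C in a saturated chamber. Keep raising the esterase on day 11 grain until that ladder is gone.

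Use the final mixture on every line, preferably including the harvest samples, because deacetylation adds to the unmodified fragments you will divide by. Run an adjacent section with only xylanase to see each line's acetylation. You can omit lichenase unless you want β-glucan as well.

Next, apply an equal dose of xyloglucan heptasaccharide to all sections as an internal standard, since young tissue can give nearly ten times the response. Follow with DHB containing equimolar dimethylaniline.

Little is known about cultivar differences, so check in every line that 743 and 875 disappear while 745 and 877 stay. Subtract the calculated M+2 share of any leftover parent, and let no small remainder decide a selection.

Finally, pick your three by the ratio of feruloylated to nonferuloylated signal. Unequal ionization makes this a comparative score, so do not report it as ferulate content.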